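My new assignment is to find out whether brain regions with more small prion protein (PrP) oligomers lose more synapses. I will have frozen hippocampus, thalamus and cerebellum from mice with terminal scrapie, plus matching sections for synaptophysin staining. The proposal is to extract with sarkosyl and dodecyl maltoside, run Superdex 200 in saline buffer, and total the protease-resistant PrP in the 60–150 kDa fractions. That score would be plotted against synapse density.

The whole correlation depends on those fractions holding small particles. Without detergent in the running buffer, some late-stage rodent prions cling to this column and elute late while still sedimenting as large multimers. I could get a convincing plot in which the "oligomer" axis actually measures large aggregates.

Small oligomers can dominate after in vitro amplification and, by some accounts, early in infection. My tissue is terminal, where resistant particles are mostly large. Still, labs don't all see the same thing, so I need to test these extracts.

For each region, I'll put the load and the late pool on 4–48% iodixanol, with sample density matched to the top, and spin at 200,000 × g for 1 h at 4 °C. Standards of 15–665 kDa will let me bound the sizes, though I could miss a trace of small material. If we collect scattering data, I'll inject detergent alone to locate the micelle peak.

I'll use slowly sedimenting PrP as the score. If it is undetectable, I'll say so and plot synapse density against total resistant PrP under that name.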